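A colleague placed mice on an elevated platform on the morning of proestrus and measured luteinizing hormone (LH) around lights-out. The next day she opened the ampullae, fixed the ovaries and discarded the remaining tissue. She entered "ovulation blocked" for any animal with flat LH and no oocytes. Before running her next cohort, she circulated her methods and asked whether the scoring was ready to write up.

Pairing evening LH with an ampullary count is customary, but it assumes that ovulation happens on schedule. Oocytes stay in the ampulla only temporarily. Some stressed mice with both readings negative have oocytes further down, apparently released early, and her scoring would call them blocked.

For the finished cohort, she should report that no surge was detected within the sampling window and no oocytes were found in the ampullae. Normally timed ovulation was disrupted in those animals, but it could have been early, delayed or blocked. The fixed ovaries can be examined for fresh corpora lutea.

Next time she should proceed as follows.

1. Collect both oviducts intact, with the ovary and a short piece of uterus, 16 to 17 hours after the expected LH peak. Verify that concurrent controls have cumulus-enclosed oocytes in swollen ampullae.
2. Place the tissue in buffered saline under a dissecting microscope, puncture each swollen ampulla and count.
3. Where the ampulla is unswollen or empty, tease apart the whole oviduct with fine needles. Record position alongside number, and flag damage. This is the essential change.
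4. Classify ampullary oocytes as approximately normal timing and those further down as suggesting early ovulation. Two completely searched, empty oviducts mean that no ovulation was detected by collection.
5. Judge the surge independently, for example against the mean plus three standard deviations of proestrous morning LH in her assay.
6. Tabulate surge status against ovulation class, allowing for mismatches. An estrous smear cannot resolve these, because it appears even without ovulation.

Downstream oocytes may occur in something like one in ten mice lacking a detected surge, but the evidence is slight and the frequency varies greatly, so she must measure her own. Their position does not prove an early surge, and the trigger is unknown. Collecting oviducts sooner in a separate cohort would test the timing.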